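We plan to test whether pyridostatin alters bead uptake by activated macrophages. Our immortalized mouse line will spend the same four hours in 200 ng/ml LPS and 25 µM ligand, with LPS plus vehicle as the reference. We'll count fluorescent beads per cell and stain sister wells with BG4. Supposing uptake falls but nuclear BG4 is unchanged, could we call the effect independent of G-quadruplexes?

Best answer: That argument treats a marker's absence at the end as proof that nothing happened earlier, in cells responding to another stimulus as well. But a passing molecular event can have consequences that outlast it, and the other stimulus may determine whether any trace remains.

Your marker has this weakness. LPS supplied with or ahead of pyridostatin can cancel the BG4 gain in these macrophages, even though co-treated cells still show cytokine suppression. Why is unresolved. You could therefore dismiss quadruplexes on a result that is expected whether or not they affect uptake.

Test stabilization in unstimulated cells, comparing 25 µM pyridostatin with vehicle after four hours. Average BG4 intensity per nucleus and calculate the treated-to-vehicle ratio in three independent experiments. If it is reliably above one, report that this dose stabilizes quadruplexes in your cells, while leaving their role in bead uptake open.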